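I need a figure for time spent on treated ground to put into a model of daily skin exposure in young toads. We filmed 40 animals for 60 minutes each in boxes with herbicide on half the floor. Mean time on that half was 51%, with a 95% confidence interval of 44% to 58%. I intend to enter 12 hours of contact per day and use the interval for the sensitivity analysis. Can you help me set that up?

Measure a full day before filling in that parameter. Your interval describes only the first hour. Avoidance can emerge as toads settle into resting places, so daily occupancy could lie far below 44%, and your sensitivity analysis would miss it. Film for 24 hours, using infrared after dark. Hourly positions are enough to estimate the mean, because duration matters much more than scoring frequency. For each toad, calculate treated positions / (treated + clean positions), then multiply by 24 hours. Build your range from those values, noting that avoidance may be weaker in the field.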